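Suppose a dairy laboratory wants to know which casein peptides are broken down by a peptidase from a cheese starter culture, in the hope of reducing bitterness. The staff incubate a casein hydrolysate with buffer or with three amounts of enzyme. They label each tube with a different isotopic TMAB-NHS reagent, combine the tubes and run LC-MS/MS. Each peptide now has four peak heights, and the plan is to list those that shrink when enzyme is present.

Before making that list, strike out every peptide containing tyrosine, histidine or cysteine. Impurities in TMAB-NHS can iodinate the first two and cyanylate the third, moving part of the peptide to another mass. Each isotopic reagent is made separately, so each tube can lose a different share. A loss in an enzyme tube looks like digestion, and a loss in the buffer tube conceals it.

Do search for the altered molecules, at +125.897 and +251.793 Da on Tyr and His and +24.995 Da on Cys. But would deleting those hits be enough? No, because the peak that was drained is the ordinary, correctly tagged one. It has to go too, even if you never detect its altered partner.

For what remains, cleavage is one minus the enzyme intensity divided by the buffer intensity. Believe it when it grows with dose and persists after you reassign the tags.

Your report should call the three residues untested. If a bitter peptide of interest contains tyrosine, measure its breakdown without labels.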